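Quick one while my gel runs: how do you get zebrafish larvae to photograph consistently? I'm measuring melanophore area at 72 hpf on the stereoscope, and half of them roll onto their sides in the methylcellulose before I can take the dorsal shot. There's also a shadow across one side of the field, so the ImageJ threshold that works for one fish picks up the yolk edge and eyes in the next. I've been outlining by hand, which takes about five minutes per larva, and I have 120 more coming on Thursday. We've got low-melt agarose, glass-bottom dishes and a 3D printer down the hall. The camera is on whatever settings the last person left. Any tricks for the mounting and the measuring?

Use agarose grooves to stop the rolling, and fix the lighting before you touch the threshold.

1. Print a comb with ridges about 0.6 to 0.8 mm wide, ideally in resin, and cast grooves in 1.5 to 2% agarose. Anaesthetise in about 160 mg/L tricaine and nudge larvae dorsal side up with fishing line. If the print disappoints, embed five at a time in 1% low-melt, cooled to about 35 °C, holding them upright as it sets.
2. Centre the transmitted light or mirror and add a diffuser. Divide each image by an empty-field shot, with 32-bit output, to remove any remaining shadow.
3. Turn off automatic exposure, gain and white balance. Keep the background just below saturation, lock the zoom, save TIFFs and photograph a scale.
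4. Draw a standard dorsal head region from behind the eyes to the pectoral fins, inside the yolk outline. Eyes are pigmented too, so no threshold will exclude them.
5. Choose one threshold across control and treated images, then write a macro that pauses for you to position the region and measures area with "Limit to threshold" ticked.

Before Thursday, check the macro against ten hand-outlined larvae shot with the new setup. On the day, alternate groups and keep background, lighting and time in tricaine consistent, because melanophores disperse and aggregate their pigment within minutes, changing the apparent area.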